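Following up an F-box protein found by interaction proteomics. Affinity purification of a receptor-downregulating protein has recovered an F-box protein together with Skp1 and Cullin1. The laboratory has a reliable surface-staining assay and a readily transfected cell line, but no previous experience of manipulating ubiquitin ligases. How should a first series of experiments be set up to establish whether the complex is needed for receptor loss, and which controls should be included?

Start with MLN4924 (0.5 to 1 µM, 4 to 6 hours, longer if the receptor recovers slowly) to test cullin dependence, then establish specificity genetically. Measure surface receptor with and without the downregulator throughout, gating on a cotransfected fluorescent marker.

- For MLN4924, include DMSO and confirm loss of neddylated Cullin1 by blot.
- Compare dominant-negative Cullin1 with empty vector and dominant-negative Cullin3, using p27 accumulation to confirm inhibition.
- Deplete the F-box protein with two or three separate siRNAs (10 to 20 nM, 48 to 72 hours), include a non-targeting control, and verify knockdown.
- Add back siRNA-resistant wild-type or F-box-deleted protein. Only wild type should restore receptor loss.

Check viability and downregulator abundance, since the downregulator could itself be the substrate. If knockdown is incomplete, use CRISPR. Codeplete any close paralogue and add each back separately, since they may not be interchangeable.

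If you try the F-box-deleted protein as a dominant negative, check a negative result by knockout. With βTrCP, at least, that construct can rescue one dependent target yet miss another.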